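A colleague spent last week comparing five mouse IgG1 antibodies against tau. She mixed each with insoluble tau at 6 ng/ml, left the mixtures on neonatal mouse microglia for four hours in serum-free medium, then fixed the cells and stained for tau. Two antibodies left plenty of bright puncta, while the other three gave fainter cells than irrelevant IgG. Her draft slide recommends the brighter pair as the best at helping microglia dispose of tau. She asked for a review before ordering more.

The puncta in these images are the tau that entered over four hours minus the tau that was degraded. An IgG1 that engages Fcγ receptors promotes lysosomal clearance and can leave roughly half the control staining. Without that engagement, complexes apparently still enter but linger, and staining can double. Her slide may therefore recommend the two worst clearers. She should rank by tau lowering, as follows.

1. Run a time course and choose an endpoint with control tau well above background. Even an early endpoint may include degradation.
2. Premix tau with each antibody at 0.01–10 µg/ml for 30–45 minutes at 37°C. Include matched isotype, tau-only and untreated wells.
3. Stain with a non-mouse antibody against a distant epitope, and measure S, the above-background tau spot area per viable cell.
4. Calculate R = S(candidate)/S(isotype) within each preparation. Rank by 1 − R across doses and three preparations, with the largest value first.

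The faint three then need checking, since blocked entry or masked detection would also dim cells. She should use an effectorless D265A version, or add anti-CD16/CD32 from 1.5 hours beforehand, titrated up to about 3 µg/ml. Tau should rebound, perhaps beyond control. A rebound with unchanged variable domains argues against masking.

She should also titrate bafilomycin A1 or chloroquine from one hour beforehand, with and without antibody. Restored staining implicates lysosomes, but tau-only wells rise too, so it cannot isolate antibody-driven degradation or measure uptake cleanly. A pHrodo-labelled antibody can confirm arrival in acidic compartments, provided she includes tau-free wells to account for internalised free antibody. Any claim about uptake also needs tau loss from the medium.

The evidence for this pattern is narrow, so these controls must establish its direction whenever cells, isotype, tau dose or detection change. Losing an epitope proves neither complete digestion nor benefit in animals.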